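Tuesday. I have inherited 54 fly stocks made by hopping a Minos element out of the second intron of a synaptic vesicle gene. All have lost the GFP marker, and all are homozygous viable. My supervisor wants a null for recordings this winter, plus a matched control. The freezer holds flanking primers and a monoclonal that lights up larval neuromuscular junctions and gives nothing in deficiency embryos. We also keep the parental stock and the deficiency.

I must stain all 54, with positive and negative controls, before throwing anything away. Sizing PCR products would be quicker, but Minos can leave completely, sparing every exon, and the line can still lack protein through a tiny or remote change. I could bin my best allele, or even record from it as my control. How often this happens is unknown, though comparing my slides and gels will reveal any here. Dim lines go over the deficiency, and those failing to complement get sequenced from end to end, introns included.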